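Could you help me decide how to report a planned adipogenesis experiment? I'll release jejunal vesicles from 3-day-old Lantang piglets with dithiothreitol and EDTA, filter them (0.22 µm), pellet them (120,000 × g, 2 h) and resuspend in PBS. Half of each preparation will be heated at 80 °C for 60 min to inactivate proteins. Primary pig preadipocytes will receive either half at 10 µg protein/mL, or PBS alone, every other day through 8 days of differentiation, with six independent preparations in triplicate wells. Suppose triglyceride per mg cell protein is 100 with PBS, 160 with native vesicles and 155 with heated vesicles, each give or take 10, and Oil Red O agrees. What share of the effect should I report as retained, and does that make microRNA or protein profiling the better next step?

Work from the increase over PBS. Native vesicles add 60 units and heated vesicles add 55, so 55/60, or about 92%, is retained. If your ±10 values are independent standard errors, that ratio carries roughly ±20 to 25 percentage points, and the five-unit drop is well within the noise. Calculate it for each preparation after averaging the triplicates, giving n = 6, and dose both halves from the protein concentration measured before heating.

Could heating destroy the microRNAs along with the proteins? That would make a loss of activity hard to interpret, because either cargo might be responsible. In your scenario, however, the activity survives, so enough of whatever causes it has survived too. Short RNAs generally tolerate 80 °C much better than folded proteins do, and any RNA damage would reduce an RNA-driven effect, so it could not explain the retention.

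The result therefore argues against a typical heat-sensitive protein as the main driver. It fits microRNA, although heat stability alone cannot distinguish RNA from lipids or other stable components, so candidates will need testing with inhibitors or mimics.

Report that about 90% of the adipogenic effect was retained, with its confidence interval and no detectable difference between heated and native vesicles. Of your two options, microRNA profiling is the better next step.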